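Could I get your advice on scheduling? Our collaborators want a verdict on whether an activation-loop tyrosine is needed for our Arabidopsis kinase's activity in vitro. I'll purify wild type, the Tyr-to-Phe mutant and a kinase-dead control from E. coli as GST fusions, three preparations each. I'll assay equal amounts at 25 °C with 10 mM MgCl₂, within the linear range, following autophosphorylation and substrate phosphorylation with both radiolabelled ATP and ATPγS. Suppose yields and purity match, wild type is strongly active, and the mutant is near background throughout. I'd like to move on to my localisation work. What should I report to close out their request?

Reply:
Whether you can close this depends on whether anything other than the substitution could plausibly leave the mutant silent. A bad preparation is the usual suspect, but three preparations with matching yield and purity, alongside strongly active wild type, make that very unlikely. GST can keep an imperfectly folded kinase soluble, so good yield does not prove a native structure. Could GST itself be contributing to the silence? Wild type copes with it, but that does not establish that an altered kinase will. I could not predict the outcome from principles. It has been found experimentally that an activation-loop Tyr-to-Phe mutant can be almost inactive fused to GST and still work fused to MBP, even when wild type tolerates both. That observation is isolated and unexplained, so it makes tag dependence a risk for your kinase without showing which format to believe. Agreement between radiolabelled ATP and ATPγS offers no protection, since both measure the same fusion.

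I would therefore book one more round before giving a final verdict. Assay wild type, mutant and kinase-dead protein under both tags, and after tag removal, at equal molar concentrations. If the mutant stays near background throughout, report the tyrosine as required in vitro, and otherwise report a construct-dependent effect. Until then, tell your collaborators only that the GST-fused mutant has little activity and that the conclusion is provisional.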